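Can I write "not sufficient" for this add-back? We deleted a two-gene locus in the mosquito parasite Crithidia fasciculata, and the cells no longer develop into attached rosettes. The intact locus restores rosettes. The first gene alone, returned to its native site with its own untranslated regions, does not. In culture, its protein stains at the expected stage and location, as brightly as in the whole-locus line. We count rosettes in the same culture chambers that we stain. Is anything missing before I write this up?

Best answer: You can write it. A failed rescue becomes ambiguous when protein is checked in culture but development is scored inside an insect, because even a native-site add-back can make transcript there without detectable protein. That situation calls for staining gut-derived cells beside a whole-locus add-back. You counted rosettes in the very chambers you stained, so you already know that the protein was present where rescue failed. Report that the first gene alone is not sufficient to restore rosette formation in this deletion background under your culture conditions.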